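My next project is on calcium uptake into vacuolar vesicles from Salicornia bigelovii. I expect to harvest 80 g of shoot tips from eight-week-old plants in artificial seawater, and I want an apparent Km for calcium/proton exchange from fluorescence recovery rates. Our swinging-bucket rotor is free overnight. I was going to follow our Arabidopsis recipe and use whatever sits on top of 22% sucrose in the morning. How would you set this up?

Tonoplast from S. bigelovii shoots comes to lie at about 26–31% sucrose in an overnight gradient, at a density estimated as 1.12 g/mL. Vesicles that dense sink through 22% sucrose, so your Arabidopsis recipe may leave much of your exchanger in the part of the tube you discard.

Measure the osmolality of the shoot sap and bring your grinding buffer to the same value with sucrose. Pellet the microsomes at 100,000 × g, resuspend them gently, and lay them over a continuous gradient of 20–45% sucrose. Use your overnight slot for a 14-hour run at 100,000 × g and 4°C.

In the morning, draw off twelve 2 mL fractions and read their densities with a refractometer. Blot for V-ATPase to find the tonoplast, and for H⁺-ATPase and PsbA to see where plasma membrane and thylakoids overlap it. Work out how much of the total V-ATPase each fraction contains, since equal-protein loading reveals only enrichment.

Leave out urea and carbonate washes so that the vesicles remain sealed and active. Combine the fractions across the V-ATPase peak and use them for your calcium series.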